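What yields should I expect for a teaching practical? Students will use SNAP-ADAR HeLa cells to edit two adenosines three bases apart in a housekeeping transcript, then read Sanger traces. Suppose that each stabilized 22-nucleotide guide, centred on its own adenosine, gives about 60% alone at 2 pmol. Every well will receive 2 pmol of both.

Best answer. You have two reagents drawing on one binding site, which invites you to divide the yield between them. That arithmetic fits a measurement of who is bound now. A measurement of accumulated changes behaves differently, since a molecule can be altered by one visitor, released, and altered by the next.

Sanger traces record accumulated edits, and these guides probably depart after acting. Predicting 30% apiece would therefore undersell the mixture and might persuade you to complicate the practical. Expect something near 60% at each site if enzyme and delivery suffice, bearing in mind that direct evidence covers only one pair.

Keep the single transfection mix, as overlap need not make these guides compete. Have students also combine each guide with 2 pmol of an enzyme-recruiting guide that binds elsewhere. If yields fall with either partner, titrate the dose. Only a fall confined to the overlapping pair would justify staggering.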